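A mutant lamin that sits at the nuclear rim and barely moves is easily taken to have joined the meshwork there. But many lamins also carry a lipid anchor, which can hold them at the membrane even when they assemble poorly. The defect shows once the anchor is removed. Whenever two things can sustain a measurement, losing one may scarcely register.

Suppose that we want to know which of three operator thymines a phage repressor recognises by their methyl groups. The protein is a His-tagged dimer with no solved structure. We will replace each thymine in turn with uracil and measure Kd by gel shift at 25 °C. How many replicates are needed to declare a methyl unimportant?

Like position at the rim, Kd reports that something is held without saying what holds it, so a second source of attachment could hide the loss of the first. The methyl contact corresponds to assembly, and any energy gained by distorting the substituted DNA corresponds to the anchor. Replication would then put tight error bars on an underestimate. Unlike the anchor, however, this support is not a known part that we can remove.

Uracil can leave affinity nearly unchanged at a recognised methyl, apparently because the complex rearranges, though how often is unknown. Spend the effort first on more duplexes. For each position, order T:A, U:A, C:G and 5-methyl-C:G versions, about 60 base pairs long, and start with triplicates. Footprint the thymine, uracil and methylcytosine versions with DNase I, both free and saturated with repressor. Call an important contact unlikely only if neither methyl comparison exceeds replicate error, binding remains specific and the footprints match.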